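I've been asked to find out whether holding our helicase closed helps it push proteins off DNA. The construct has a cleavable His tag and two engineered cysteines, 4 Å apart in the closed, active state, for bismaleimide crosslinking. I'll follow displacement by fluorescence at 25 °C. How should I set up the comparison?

Whatever I use as a reference, I'm assuming that it can't get the treatment unless I provide it. If a system has its own source, the control starts high, and even an important addition seems to do little. Mice with a mildly overactive immune sensor can show normal intestinal levels of its signal, IL-18, probably because gut microbes induce that signal in normal littermates too.

Could my protein have its own source of crosslinks? Cysteines that close can form a disulfide, trapping the same state. I might then report that closure hardly helps displacement, having compared two closed enzymes. I'd have trusted 10 mM dithiothreitol (DTT) to prevent this, but the lock apparently survives it, although the evidence covers only one helicase.

So I'll assume that the untreated mutant is locked. I'll test fresh DTT at 0, 10, 25, 50, 100 and 150 mM on untreated mutant, crosslinked mutant and wild type. Bismaleimide links resist DTT, so a loss confined to untreated mutant would point to a disulfide. I'll take the lowest concentration at which the untreated-to-crosslinked ratio bottoms out, and keep it in both displacement reactions.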